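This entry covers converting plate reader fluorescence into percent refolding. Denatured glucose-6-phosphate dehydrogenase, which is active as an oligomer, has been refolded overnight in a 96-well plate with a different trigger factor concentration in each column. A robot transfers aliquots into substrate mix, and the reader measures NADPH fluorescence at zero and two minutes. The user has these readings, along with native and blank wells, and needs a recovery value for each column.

Rerun the plate in kinetic mode before calculating recovery. Trigger factor travels with each aliquot and can rebind nearly folded subunits, delaying their assembly into active enzyme. A two-minute reading may fall entirely within that delay, penalizing the columns with the most chaperone.

Try the highest concentration first, reading every 15 seconds for 30–60 minutes, and extend the run if the slope is still increasing. Use that duration for the plate, starting immediately after mixing. Keep enzyme amount and dilution constant, supply ample substrate, and confirm that fluorescence stays proportional to NADPH.

Slide a fitting window along each well's trace and select its steepest sustained straight stretch. Percent recovery is 100 × (sample slope − blank slope)/(native slope − blank slope), with the native wells fitted the same way. Mark a value as a lower bound if substrate loss or product buildup cuts the acceleration short.

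The evidence for this delay comes from GAPDH, so check that yours lengthens with more chaperone and shortens when enzyme and chaperone are raised together.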